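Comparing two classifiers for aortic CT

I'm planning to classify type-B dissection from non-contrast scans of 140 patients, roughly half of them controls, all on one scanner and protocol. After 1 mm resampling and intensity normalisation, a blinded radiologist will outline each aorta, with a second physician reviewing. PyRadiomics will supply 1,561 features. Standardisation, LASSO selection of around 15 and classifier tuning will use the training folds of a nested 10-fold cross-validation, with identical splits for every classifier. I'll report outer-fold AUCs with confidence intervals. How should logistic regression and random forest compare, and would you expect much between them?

With 1,561 features and 140 patients, the first thing to consider is whether LASSO will pick up chance patterns. It will pick some, and the selected list will vary between folds. However, your standardisation, selection and tuning all stay within the training data, so chance patterns earn no systematic credit in the outer folds. They may cost some performance, but they shouldn't inflate either AUC.

The preparation steps also do more than make the scans uniform. Resampling to 1 mm smooths a thin intimal flap and small calcifications, while per-scan normalisation can weaken the absolute attenuation that distinguishes fresh thrombus from flowing blood. To change your comparison, these steps would have to remove most of the signal or favour one classifier. That is unlikely, since aortic calibre, shape and coarser internal contrast survive, and both models receive the same inputs. Outlining sets the shape features and can admit some periaortic fat, but blinded, reviewed contours on one scanner and protocol leave little room for a systematic group artefact.

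LASSO itself gives logistic regression a slight advantage, because it selects features with linear, additive effects and may discard interactions that a forest could use. Those interactions would have to be strong to be learned from about 126 training patients. The likely signals here, such as a larger or more heterogeneous aorta, are mostly monotonic and correlated, and both methods handle them well.

I would run this as planned and expect similar performance, with outer-fold AUCs within roughly 0.02 to 0.05 of each other and either model possibly ahead. If the AUCs are around 0.85 to 0.90, each 95% interval will be roughly ±0.06. Compare the models through their paired predictions on the same patients, and unless the forest shows a clear advantage, prefer logistic regression for its simplicity.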